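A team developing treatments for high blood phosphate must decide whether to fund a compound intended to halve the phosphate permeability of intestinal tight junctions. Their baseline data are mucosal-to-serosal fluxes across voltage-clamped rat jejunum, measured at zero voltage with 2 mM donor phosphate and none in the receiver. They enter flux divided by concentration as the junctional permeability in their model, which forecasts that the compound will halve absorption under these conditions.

**What could make the forecast too optimistic?**

It assigns all absorption to the junctions. Carriers, even when sparse and saturated, may supply much of it, and tightening junctions leaves their contribution intact.

**What should be measured before funding?**

Reverse both gradient and tracer in matched tissue. Purely passive transport makes reverse flux Jba equal absorptive flux Jab. If Jab is larger, enter Jba divided by concentration instead.

**How does the forecast change?**

The expected fractional reduction becomes 0.5·Jba/Jab. If carriers dominate, absorption in the chamber falls by less than a quarter.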